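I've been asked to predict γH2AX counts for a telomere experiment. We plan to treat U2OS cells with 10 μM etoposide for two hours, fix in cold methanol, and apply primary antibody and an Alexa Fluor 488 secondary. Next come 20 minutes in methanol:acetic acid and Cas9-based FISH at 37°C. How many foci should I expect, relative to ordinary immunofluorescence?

My first impulse is to write "very few", but that rests entirely on how destructive one step sounds. Detection may need only some small part to endure, and its fate can differ from the rest of the specimen's. Alkaline extracts of tuberculosis cultures ought to be useless for a sequencing preparation that requires paired DNA strands, yet after clean-up they can work well, for reasons unknown.

What has to endure for me is fluorescent antibody already in position. If I treat it as being as vulnerable as unstained histone, I'll forecast too low and perhaps talk us into formaldehyde, which probably obstructs Cas9.

The particular fact to remember is that order matters. Acid first extracts histones and removes most γH2AX foci. Acid after finished staining can leave the count about unchanged, with no crosslinker. So I'll predict the ordinary count, with contrast anywhere from normal to a third of normal.

Since this hasn't held in every lab, I'll first run 0, 1, 10 and 100 μM etoposide with methanol alone, acid before staining and acid afterwards. The last should match the first, especially at low doses. I'll count again after FISH.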